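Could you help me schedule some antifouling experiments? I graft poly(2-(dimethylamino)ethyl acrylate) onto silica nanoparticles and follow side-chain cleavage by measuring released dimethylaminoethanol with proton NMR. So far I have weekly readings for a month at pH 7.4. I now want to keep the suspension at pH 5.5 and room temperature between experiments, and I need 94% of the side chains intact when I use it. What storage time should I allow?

Measure release from the particles at pH 5.5, sampling immediately, repeatedly on day one, and daily for a week. Scaling by hydroxide greatly exaggerates how much acid protects this polymer, and weekly readings hide its fast opening phase. Grafting may change the rates too.

Plot −ln(1 − x) against time, where x is the fraction released. Fit early and late slopes, k1 and k2, meeting at t1. Your budget B is 0.062 minus any starting hydrolysis. Allow B/k1 if B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2, using upper confidence bounds on the rates.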